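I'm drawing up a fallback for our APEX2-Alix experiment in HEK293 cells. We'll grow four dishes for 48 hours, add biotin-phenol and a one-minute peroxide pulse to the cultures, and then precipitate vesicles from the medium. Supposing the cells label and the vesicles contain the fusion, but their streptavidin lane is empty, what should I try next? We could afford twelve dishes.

Extra dishes would increase the amount of target without changing its concentration during the reaction. Where sparse material fails to react detectably, probably because it is so diluted, collecting more afterwards mostly gives more unreacted material. Your floating vesicles fit that description, so scaling up could triple the work and leave you wrongly blaming the construct.

Change the order instead. APEX2 vesicles can stay unbiotinylated in conditioned medium yet give a broad smear when labelled as a pellet. Remove the medium untreated, clear it by low-speed spins, concentrate it about tenfold and precipitate with polymer. Add 500 µM biotin-phenol to the intact pellet for 30 minutes, followed by 1 mM H2O2 for one minute. Quench, wash without dislodging it, and lyse. Compare the result with a pellet that received no peroxide, and label your cells in a separate reaction.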